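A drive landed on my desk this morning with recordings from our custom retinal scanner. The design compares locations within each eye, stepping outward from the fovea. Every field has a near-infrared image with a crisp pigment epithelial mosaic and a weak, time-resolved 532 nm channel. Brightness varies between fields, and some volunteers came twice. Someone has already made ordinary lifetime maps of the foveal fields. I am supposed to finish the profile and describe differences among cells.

Summing photons by cell makes sense, but I have to redo the fovea too. With retinal signals this weak, cell fits yield longer mean lifetimes than kernel fits. Splicing them together could create a false gradient. The reason may be that kernels catch too few late photons to define the slow decay, though dropping borders might contribute.

I'll draw masks on a smoothed copy of the near-infrared image, register the green channel using vessels and fluorescence patterns, and carry the masks across. After removing partial cells and one-pixel edges, I'll add the untouched histograms into one h(t) per cell. Anything under 300 photons is out. The rest get two exponentials by maximum likelihood, and τm = a₁τ₁ + a₂τ₂, where a₁ + a₂ = 1.

It would be tempting to color each cell by τ₂, but single-cell components are unreliable even with pooled counts. I'll report those only as field averages. Differences among cells will rest on the much steadier phasor coordinates, g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), with ω set to 2π times our pulse rate.

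Can I borrow a correction for the existing maps? No, because support for the offset is narrow, other groups' findings vary, and its size can change with counts and estimator. I need paired kernel and cell results for every field. A flat plot of lifetime against brightness within an image wouldn't clear me. Instead, I'll randomly discard photons down to kernel counts and see whether τm falls, then give the same histograms to a Bayesian fitter.

For repeatability, I have the two scan directions and the return visits. Values should survive a one-pixel nudge of the mask and lose agreement after a 90° turn. Uncertainty on the final profile must reflect variation between volunteers. Wherever the mosaic is disrupted, I'll consider regional pooling.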